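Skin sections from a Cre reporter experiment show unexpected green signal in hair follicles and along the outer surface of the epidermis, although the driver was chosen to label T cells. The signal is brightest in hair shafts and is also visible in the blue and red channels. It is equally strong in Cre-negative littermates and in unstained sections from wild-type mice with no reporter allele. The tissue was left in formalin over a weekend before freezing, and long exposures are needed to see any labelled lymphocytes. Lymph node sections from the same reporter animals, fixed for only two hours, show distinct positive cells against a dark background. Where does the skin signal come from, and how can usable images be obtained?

The signal is autofluorescence, since it spans several channels and appears without any reporter allele. Hair shafts and cornified epidermis fluoresce naturally, and a weekend in formalin both raises the background and weakens fluorescent proteins. For the next attempt:

1. Clip the hair and fix thin strips of skin in fresh, methanol-free 2 to 4% paraformaldehyde for about two hours at 4°C. Wash well, leave in 30% sucrose overnight, embed in OCT and cut at 10 µm.
2. Stain the reporter with an antibody, such as anti-GFP, and a far-red secondary such as Alexa Fluor 647, where skin background is much lower. This is also the best way to rescue existing blocks.
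3. Try a Sudan Black B quench on overfixed sections, at 0.1% in 70% ethanol for 10 to 20 minutes. Test a spare slide first, because it can dim real signal and add far-red background.
4. Set exposures against Cre-negative skin, with lymph node as the positive control. Acquire an unused channel to identify autofluorescence, or use spectral unmixing if available.

Hair shafts will remain bright even with good fixation, so mask them and count only nucleated, reporter-positive cells, ideally with a CD3 co-stain. If the signal is still too weak, a tdTomato reporter such as Ai14 usually gives much better contrast in skin.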